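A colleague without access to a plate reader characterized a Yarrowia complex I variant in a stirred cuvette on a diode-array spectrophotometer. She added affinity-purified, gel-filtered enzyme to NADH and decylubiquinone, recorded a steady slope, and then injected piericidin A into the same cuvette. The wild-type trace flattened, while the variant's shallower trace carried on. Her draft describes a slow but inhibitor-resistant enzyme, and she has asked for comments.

The traces cannot yet support that description. An inactive variant accompanied by NDH2, the yeast's alternative NADH dehydrogenase, would behave identically. NDH2 reduces decylubiquinone, is insensitive to piericidin and can survive both purification steps. Injecting inhibitor into the same cuvette does not identify which enzyme is working. Nor does the flat wild-type trace clear the variant, because carryover differs between preparations.

The decisive change is to use deamino-NADH (dNADH), a complex I substrate that NDH2 essentially cannot use. She should proceed as follows.

1. Examine both preparations by SDS-PAGE for an extra band near 60 kDa, which mass spectrometry can identify.
2. Equilibrate cuvettes at 32 °C with 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS.
3. Add enzyme to 0.5 µg/mL and decylubiquinone to 200 µM. Prepare paired cuvettes with and without 1 µM piericidin A.
4. Start with 200 µM dNADH, then repeat the series with NADH.
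5. Fit the linear portion of A340 minus A380. With a 1 cm path, activity in µmol/min/mg is |ΔA/min| / (4.81 × 1 × 0.0005).
6. Take inhibited wild type with dNADH as the baseline. This may be around 0.5 µmol/min/mg, but she must measure it on her instrument.

If the persistent slope appears only with NADH, it points to NDH2. If the variant's dNADH rate matches the baseline and piericidin does not lower it, she should report no detectable activity. Only an inhibited dNADH rate clearly above baseline suggests resistance, which then requires an inhibitor titration.

She should not divide a baseline rate by complex I content, as that inflates background. Content belongs in a separate column, measured with 100 µM dNADH and 500 µM APAD⁺ in the presence of piericidin, following A400 minus A450 (3.16 mM⁻¹ cm⁻¹). Finally, any claim that the residue is catalytic needs spectroscopic or structural support, since an assembled enzyme can lack a functional N2 cluster.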